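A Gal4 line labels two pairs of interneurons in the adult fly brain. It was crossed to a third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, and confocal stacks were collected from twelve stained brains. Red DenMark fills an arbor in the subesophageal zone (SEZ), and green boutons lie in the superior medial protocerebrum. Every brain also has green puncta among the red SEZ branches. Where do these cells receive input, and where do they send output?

A green image records all the Syt-eGFP present, whichever cells made it. At any location, therefore:

Observed green = Gal4-driven signal + driver-independent reporter signal + staining background.

Reading puncta as output assumes that the middle term is zero. Yet this reporter can give aberrant SEZ staining with unrelated drivers. The evidence is qualitative and from one laboratory, so measure your own stock.

A sparser driver changes only the first term. More brains simply repeat the second, since all carry the reporter. Omitting the primary antibody cannot reveal unwanted GFP. Removing Gal4, however, leaves exactly the two unwanted terms.

So cross the same stock to flies without Gal4, and stain and image the progeny alongside experimental brains at identical settings. Accept puncta only where control signal is absent or clearly exceeded, allowing for variation among controls. They must also follow branches, mapped separately with a membrane marker, in single optical sections.

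Until then, report that the labeling suggests SEZ input and protocerebral output. Mention the SEZ puncta as uninterpreted, which leaves local output unproven rather than excluded.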